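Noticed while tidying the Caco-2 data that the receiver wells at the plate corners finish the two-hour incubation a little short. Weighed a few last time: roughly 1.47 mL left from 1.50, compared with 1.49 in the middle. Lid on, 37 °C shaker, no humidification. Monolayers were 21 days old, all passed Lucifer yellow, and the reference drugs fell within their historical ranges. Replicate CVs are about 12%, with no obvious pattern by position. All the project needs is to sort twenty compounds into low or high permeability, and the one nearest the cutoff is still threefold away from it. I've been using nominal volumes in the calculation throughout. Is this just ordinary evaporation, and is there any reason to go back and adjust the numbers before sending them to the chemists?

Yes, that looks like ordinary evaporation, and I would send the numbers as they are. Corner wells are the most exposed, and losing about 30 µL over two hours in a warm, unhumidified shaker is unremarkable.

The corners lost 2% of their volume and the middle wells about 0.7%. Evaporation concentrates the receiver solution, so using the nominal volume overestimates Papp by about 2% at worst, with a difference between positions of just over 1%. That is small beside your 12% replicate CV and cannot move a compound that sits threefold from the cutoff. The Lucifer yellow results, reference drugs and lack of a positional pattern all support the data being sound.

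Keep using nominal volumes, since a correction based on a few wells from one run would add no useful accuracy. For the chemists, give the low or high call alongside the mean Papp, its spread, the cutoff and the reference drug values. If you want it on record, add a line to the methods: "Papp was calculated using nominal volumes; spot checks showed receiver evaporation of about 2% or less, and no correction was applied."

The next run can stay the same too. If you later move to much longer incubations or smaller volumes, put the plate in a closed box with damp tissue, prewarmed to 37 °C, and weigh a few wells again.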